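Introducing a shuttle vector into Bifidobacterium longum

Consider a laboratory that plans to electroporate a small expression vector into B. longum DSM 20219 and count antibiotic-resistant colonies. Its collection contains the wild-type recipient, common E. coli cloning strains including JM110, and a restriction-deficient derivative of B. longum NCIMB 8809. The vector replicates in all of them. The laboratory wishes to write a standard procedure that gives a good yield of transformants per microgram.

Begin with unmethylated plasmid from JM110, a dam⁻ dcm⁻ strain. Although the NCIMB 8809 derivative belongs to the recipient's species, its plasmid gives fewer DSM 20219 transformants than unmethylated DNA, probably owing to incompatible methylation. The preferred donor is a restriction-deficient derivative of the exact recipient, which this collection lacks. Any other donor should be adopted only after a direct comparison with E. coli preps, using equal amounts of plasmid and one batch of recipient cells. The procedure should therefore specify 0.5–1.5 µg of JM110 plasmid per 100 µL of cells.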